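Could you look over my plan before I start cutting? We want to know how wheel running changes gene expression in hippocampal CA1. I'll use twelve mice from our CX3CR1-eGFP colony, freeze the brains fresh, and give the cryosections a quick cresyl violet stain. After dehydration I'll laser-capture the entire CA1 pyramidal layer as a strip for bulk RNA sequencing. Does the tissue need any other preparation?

No, your preparation suits your target. Extra care is needed when individual cells must be found by their eGFP after dehydration. Fresh-frozen tissue often glows only faintly, and fixing it generally compromises RNA, so for that job I would pilot sucrose perfusion and an overnight sucrose soak without fixative. You, however, will recognise the pyramidal layer as a dense band of stained cell bodies. The eGFP could vanish entirely without affecting your dissection.

Remove and freeze each brain promptly, and store it at −80 °C. Cut sections with a clean blade at matched levels of the hippocampus, and keep the slides frozen until staining. Use RNase-free reagents and an ethanol-based cresyl violet, keeping any contact with water brief. Dehydrate, dry, and outline CA1 in brightfield using the same landmarks in every animal. Lyse the strips promptly, and check RNA integrity on a spare stained section as you would for any capture. Balance runners and controls across sessions so that processing day is not confused with exercise.

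Go ahead with fresh-frozen brains and cresyl violet.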